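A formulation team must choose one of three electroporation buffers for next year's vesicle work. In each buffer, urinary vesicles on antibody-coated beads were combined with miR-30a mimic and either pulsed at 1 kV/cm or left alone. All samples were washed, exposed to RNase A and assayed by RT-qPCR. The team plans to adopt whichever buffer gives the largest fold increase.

Consider what enters the extraction tube. It contains mimic delivered by the pulse, L, and background, B, which includes bead-adsorbed mimic that escaped digestion. The unpulsed tube contains only B. The fold increase is therefore approximately

R = (L + B)/B = 1 + L/B.

When B is large, every buffer scores near one. If adsorption differs between buffers, the winner may merely have the smallest B. The ranking cannot safely be read as a ranking of L.

Stronger digestion barely shrinks B, and repeated washing sacrifices vesicles, so B must be limited before it forms. In each buffer, incubate the vesicle-coated beads with 25 µg/mL poly(A) carrier for 5 minutes, and introduce mimic afterwards. This reveals L without increasing it. To increase L, try 3 kV/cm as well as 1 kV/cm, checking each buffer alone for arcing.

Then compare both R and the reference-normalised difference between pulsed and unpulsed signals, which estimates L. The blocking recipe has not been widely tested, so make sure it reduces B in all three buffers before choosing.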